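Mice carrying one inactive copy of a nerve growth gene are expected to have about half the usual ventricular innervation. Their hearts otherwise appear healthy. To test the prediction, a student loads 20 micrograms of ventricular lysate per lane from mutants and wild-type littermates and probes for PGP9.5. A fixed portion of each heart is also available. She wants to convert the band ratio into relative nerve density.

Start with what enters the tube. Both axons and cardiomyocytes contain PGP9.5 (UCHL1), so the control signal is A + B, where A is neuronal and B is non-neuronal. If these change by factors N and M, the mutant signal is AN + BM. Writing f = A/(A + B) gives the band ratio:

R = fN + (1 − f)M.

Muscle dominates even in healthy mouse ventricle, leaving f at roughly a quarter or less. This value is not firmly established, and checking it requires denervated or cell-specific knockout tissue.

Suppose f = 0.25. Halving the nerves with M = 1 gives R = 0.875. With M = 1.2, the same loss gives R = 1.025. Myocyte expression does vary, notably rising after infarction, so R cannot determine N. A loading control leaves both terms mixed.

The muscle term must therefore be removed spatially. She should co-stain sections for PGP9.5 and troponin T, retain only fiber-shaped profiles outside myocytes in matched fields, and compute D = fiber area / myocardial area. Each heart's mean D divided by the wild-type mean gives relative nerve density. Tyrosine hydroxylase staining provides an independent check, and myocyte size shows whether hypertrophy has diluted the fibers.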